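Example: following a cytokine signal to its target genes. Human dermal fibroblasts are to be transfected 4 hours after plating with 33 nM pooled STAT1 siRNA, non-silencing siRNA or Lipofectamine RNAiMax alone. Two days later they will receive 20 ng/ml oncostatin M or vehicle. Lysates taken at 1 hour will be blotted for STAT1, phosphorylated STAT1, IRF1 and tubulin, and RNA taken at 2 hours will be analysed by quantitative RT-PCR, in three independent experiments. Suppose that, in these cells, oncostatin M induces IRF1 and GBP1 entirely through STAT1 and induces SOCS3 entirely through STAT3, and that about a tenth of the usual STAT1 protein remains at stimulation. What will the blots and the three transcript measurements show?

Your transcript measurements respond to any loss of oncostatin M signalling, so it is worth asking whether the siRNA could also suppress STAT3 or weaken the cells generally. That would have to be substantial to mimic STAT1 loss. The two STATs are related, but efficient silencing needs a close sequence match, and pooling dilutes each duplex's off-target effects. The non-silencing and lipid controls cover transfection stress, while SOCS3 provides a direct check: a general failure of the receptor, JAKs or STAT3 would reduce its induction too. I would not expect that here.

The remaining tenth of STAT1 can still be phosphorylated, and transcription need not scale linearly with it. It should leave some response, but is unlikely to sustain full induction, since STAT1 must compete with STAT3 for activation and then dimerize.

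I expect both controls to show increased phosphorylated STAT1 at 1 hour and an emerging IRF1 band, which may be modest that early. With STAT1 siRNA, total STAT1 will be about a tenth of control with or without cytokine, phosphorylated STAT1 will be faint, and IRF1 induction will be much weaker. Tubulin will be unchanged. At 2 hours, all three transcripts will be induced in the controls. Knockdown will strongly reduce IRF1 and GBP1 induction, probably without abolishing it, while SOCS3 induction will be preserved or slightly greater. Normalize to the non-silencing vehicle sample, since knockdown may also lower basal IRF1 and GBP1.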